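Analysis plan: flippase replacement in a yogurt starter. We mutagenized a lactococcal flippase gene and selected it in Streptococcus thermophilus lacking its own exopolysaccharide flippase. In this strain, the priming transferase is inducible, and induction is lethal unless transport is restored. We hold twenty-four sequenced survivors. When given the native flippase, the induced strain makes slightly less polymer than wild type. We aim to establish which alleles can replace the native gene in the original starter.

The primary endpoint will be growth with the priming transferase under native control. Selection survival cannot substitute for it, because near-normal output through an efficient flippase does not reveal how much activity a variant needs to keep wild-type cells alive.

We will first drop polymer-negative isolates and retransform the remainder. Polymer per cell mass, colony size and shape will be compared with wild type and the selection strain carrying the native flippase. Low yield will flag marginal function.

Every confirmed allele will then enter a starter derivative with an untouched priming gene and an ectopic, inducible native flippase. Alleles will replace only the flippase coding sequence, with inducer present throughout to avoid selecting suppressors. From serial dilutions, we will record colony size and calculate:

Plating ratio = colony-forming units without inducer / colony-forming units with inducer.

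Native and unmutated lactococcal genes will serve as controls. Passing alleles must sustain growth and polymer synthesis after removal of the ectopic copy.

Each background will be reported separately. Evidence is too limited to predict a transfer rate, so scheduling will allow for most alleles failing.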